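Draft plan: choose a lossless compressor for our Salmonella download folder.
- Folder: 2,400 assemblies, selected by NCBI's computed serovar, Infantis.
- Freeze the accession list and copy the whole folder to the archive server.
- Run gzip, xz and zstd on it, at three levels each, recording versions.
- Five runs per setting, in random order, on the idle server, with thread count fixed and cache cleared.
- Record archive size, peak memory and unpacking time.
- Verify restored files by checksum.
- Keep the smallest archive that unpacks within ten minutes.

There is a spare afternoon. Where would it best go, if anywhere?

Assemblies from one serovar share most of their sequence, so xz or a high zstd level could well beat gzip by a wide margin. That win might owe as much to repetition between genomes as to anything general about the compressor. This would matter if you were recommending a tool for bacterial genomes at large, but you are choosing one for this folder and measuring the whole of it. Any saving from similarity is a saving you actually get. Likewise, a few wrong serovar calls would change nothing, because those files still need storing.

Could a setting win for a spurious reason? A truncated archive would look pleasingly small, but the checksums would expose it. A warm cache, extra threads or a quiet spell could make unpacking look fast, but you have cleared the cache, fixed the threads and randomised the order on an idle machine. It is also the archive server itself, so the timings apply where you need them. The frozen accession list keeps the input identical throughout.

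Suppose instead that the sizes come out disappointingly close. One cause could be that the compressors cannot look back far enough to see the previous genome, roughly five megabytes away. That is true of gzip and low zstd levels, but xz at its default level already has an eight-megabyte dictionary, so an ordinary spread of levels on the bundled folder gives that redundancy some chance to count. Differences in contig order and line wrapping may still limit the gain, and further tuning might shrink the archive more. That would not make your comparison wrong, though, and you have named no storage target that requires the smallest file possible.

The remaining awkward outcome is that nothing meets the deadline. About twelve gigabytes in ten minutes requires only twenty megabytes per second, which gzip and zstd should comfortably exceed. If xz is borderline, five runs will show it, and your rule already says what to keep.

Run the plan as drafted and spend the afternoon on something else.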